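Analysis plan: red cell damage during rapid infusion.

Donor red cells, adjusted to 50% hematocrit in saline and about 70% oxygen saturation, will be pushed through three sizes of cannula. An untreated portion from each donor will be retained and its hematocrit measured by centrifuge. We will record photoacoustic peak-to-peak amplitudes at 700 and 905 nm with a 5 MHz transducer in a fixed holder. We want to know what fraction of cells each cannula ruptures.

The primary outcome will be the loss of apparent hemoglobin relative to each donor's untreated portion. Although rupture leaves all hemoglobin in the sample, the near-infrared signal does not stay constant. Apparent hemoglobin falls about 1% per percent of cells lysed, so we will interpret it as a measure of intact cells.

After normalizing for fluence and gain, we will solve Pi = εHb(λi)·a + εHbO2(λi)·b at both wavelengths, where Pi is amplitude and ε is the extinction coefficient. With T = a + b, untreated value T0 and starting hematocrit H0, lysed fraction is 1 − T/T0 and intact hematocrit is H0·T/T0.

Because this tends to overstate heavier lysis, estimates will be corrected against 0–30% standards mixed from each donor's suspension and its clarified lysate. An independent assay will confirm that clarification has not removed hemoglobin.

Support for this approach is limited, so we will also spin hematocrits and establish a detection limit from replicates. Damage of a few percent will probably fall below it.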